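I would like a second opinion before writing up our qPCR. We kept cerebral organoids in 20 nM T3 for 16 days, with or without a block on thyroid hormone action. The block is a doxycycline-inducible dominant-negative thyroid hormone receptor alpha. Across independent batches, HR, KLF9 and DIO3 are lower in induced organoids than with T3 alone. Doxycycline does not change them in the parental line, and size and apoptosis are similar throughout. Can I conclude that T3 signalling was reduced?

Your block acts at the nuclear receptor, which directly controls these genes, so lower expression is the expected result and supports your conclusion.

Transcript direction becomes unreliable when organoids receive chronic T3 with an inhibitor of transport or deiodination, such as silychristin or iopanoic acid. Expression can then exceed that with T3 alone, and inhibition has to be judged from reduced hormone loss from the medium. You used neither kind of inhibitor, and your question concerns transcription itself, so the ordinary analysis applies.

1. Normalise each target to reference genes that are stable across your conditions.
2. Calculate ΔΔCt against the uninduced T3 group from the same batch, and express fold change as 2^(−ΔΔCt).
3. Run statistics on ΔCt values, treating independent batches as the replicates, and report confidence intervals.
4. Show construct induction, the parental doxycycline control and the tissue health data alongside the result.

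You can then state that the dominant-negative receptor reduced T3-responsive transcription. That claim needs no hormone or metabolite measurements.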